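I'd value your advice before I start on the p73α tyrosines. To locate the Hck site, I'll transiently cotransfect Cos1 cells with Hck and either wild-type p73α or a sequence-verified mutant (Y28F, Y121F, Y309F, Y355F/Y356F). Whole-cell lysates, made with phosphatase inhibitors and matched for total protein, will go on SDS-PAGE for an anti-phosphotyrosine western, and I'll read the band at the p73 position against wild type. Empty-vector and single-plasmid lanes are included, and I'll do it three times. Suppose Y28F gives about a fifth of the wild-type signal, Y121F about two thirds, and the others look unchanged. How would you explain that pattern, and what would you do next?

I start from the fact that a phosphotyrosine band reflects both how much p73 is present and how heavily it is phosphorylated. Matching total protein doesn't match expression from transfected plasmids, so could the mutants simply have less p73 or Hck? For Y28F, that would take roughly a fivefold shortfall in all three transfections. Closely matched constructs more usually differ by tens of percent, up to perhaps twofold. Y28 is near the MDM2-binding region, so altered stability is conceivable, but I wouldn't expect so large a loss from a conservative substitution. Y121F needs only a one-third shortfall, which a poorer plasmid preparation could easily produce every time.

Next I ask whether the band is really p73, since Hck phosphorylates itself and many cellular proteins. Hck runs lower, near 60 kDa, and the Hck-only lane will reveal any endogenous band at the p73 position. Losing four fifths of the signal with one p73 substitution also argues that most of it belongs to p73. Background could still contribute to the remainder.

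The two losses add up to slightly more than 100%, but that is within western blot precision, so I see no need to invoke cooperation between sites.

My reading is that Y28 is the major Hck-dependent phosphorylation site. Y121 could be a minor site, but its drop could just as well reflect expression, and Y309, Y355 and Y356 contribute little. Next I'd blot the same lysates for p73 and Hck, then immunoprecipitate p73 and measure phosphotyrosine per unit of p73, expecting the Y28F loss to hold. Comparing Y28F with a Y28F/Y121F double mutant would test the remaining signal. Finally, I'd confirm phospho-Y28 by mass spectrometry and use kinase-dead Hck and a purified-protein kinase assay to establish whether Hck acts directly, rather than through another kinase such as c-Abl.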